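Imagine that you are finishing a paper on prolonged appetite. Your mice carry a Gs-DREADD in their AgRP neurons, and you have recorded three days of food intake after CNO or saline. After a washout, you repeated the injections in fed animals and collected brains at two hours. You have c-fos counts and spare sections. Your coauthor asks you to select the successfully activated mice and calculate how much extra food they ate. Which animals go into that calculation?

Your feeding estimate depends on what you accept as proof of activation. If you keep only mice with plenty of c-fos, you may discard most of the animals whose receptors worked. In these neurons, Gs can phosphorylate CREB and sustain eating for days with no detectable c-fos response. You would be selecting largely on background staining, leaving a smaller and possibly biased sample.

We learn to trust c-fos from Gq receptors, which induce it here without detectably raising phosphorylated CREB. The two markers cannot stand in for each other.

So take out those spare sections and stain for phosphorylated CREB and the receptor's tag. Work out, mouse by mouse, what percentage of tagged cells have a positive nucleus, and compare CNO with saline to verify signalling. Then subtract mean 72-hour intake after saline from mean intake after CNO, dropping no animal because of c-fos.

Still report the c-fos counts. The evidence for this separation is narrow, and another time point or expression level could behave differently. Having both stains lets you see what happened in your own mice.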